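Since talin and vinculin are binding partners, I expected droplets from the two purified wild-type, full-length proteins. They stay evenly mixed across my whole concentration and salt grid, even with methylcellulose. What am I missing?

You are most likely missing an activation step. Both full-length proteins are autoinhibited: vinculin's tail clamps its head, and talin folds up with its vinculin-binding sites buried in the rod. In cells, membranes and actomyosin force open them. In solution they barely interact, so your result is expected, and a wider grid is unlikely to help.

I would switch to full-length vinculin carrying N773A/E775A in the head plus K944Q/R945Q/K1061Q in the tail. Two contacts hold the clamp shut, and the familiar N773A/E775A mutant weakens only one, so expect essentially no droplets from it, although other buffers may differ. Use talin-2 if you can, as talin-1 gives smaller droplets. Start with 2 to 5 µM of each protein at about pH 7.5, 50 mM KCl and 0.25% methylcellulose, counting the salt carried in with the stocks. Image on passivated glass over an hour at room temperature, alongside each protein alone and the wild-type pair. Look for fusion to distinguish droplets from aggregates.

If nothing forms, test binding by pull-down or size exclusion. If binding is weak, try a talin with weakened autoinhibition as well, such as talin-2 E1772A. Check on a gel that your talin is intact, too, because it is easily clipped and losing the C-terminal dimerisation helix reduces its valency. Vinculin's isolated D1 domain is a useful binding control, but gives no droplets, probably because it cannot link talin dimers.

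If you need to keep both proteins wild type, add excess integrin β1D tail peptide, which condenses talin-2 into droplets that recruit vinculin. Or try supported bilayers containing about 5% PIP2, which recruits and helps activate talin. There you would look for clusters on the membrane by TIRF.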